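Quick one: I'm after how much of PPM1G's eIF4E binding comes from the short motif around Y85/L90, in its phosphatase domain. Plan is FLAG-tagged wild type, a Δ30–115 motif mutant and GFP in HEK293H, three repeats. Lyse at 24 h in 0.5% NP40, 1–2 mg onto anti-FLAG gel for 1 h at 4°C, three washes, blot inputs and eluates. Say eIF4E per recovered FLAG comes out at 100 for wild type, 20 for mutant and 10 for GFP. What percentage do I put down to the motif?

I'll start with what the blot responds to, which is eIF4E left on the beads after washing, whether held by the motif, another PPM1G surface or the resin. Taking FLAG-GFP as background, with comparable bait recovery, wild type gives 90 specific units and the mutant gives 10. That is a loss of 80 out of 90, or about 89%.

But what has the mutant actually lost? An eIF4E-binding motif is about seven residues long, whereas Δ30–115 removes 86 residues from the phosphatase domain. In a PP2C-type fold, this N-terminal stretch contributes core strands and metal-binding residues, so I would expect the deletion to disrupt the domain. Any eIF4E binding that depends on another part of that fold, or on a bridging partner, could disappear along with the motif.

So what would I see if Y85 and L90 contributed nothing? Quite possibly the same 100, 20 and 10. A misfolded protein still carries FLAG, binds the gel and blots normally, so good inputs and normalising to recovered bait cannot reveal the problem. GFP only tells me about background sticking. With this much of the domain missing, structural damage could plausibly account for the entire drop. Nor can I treat the remaining 11% as real motif-independent binding, since misfolded bait may simply be stickier than GFP.

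I wouldn't assign any percentage to the motif from these data. I would report that deleting residues 30–115 reduces background-corrected eIF4E recovery by about 89%. To isolate the motif, I'd add full-length Y85A/L90A to the same pull-down and check that it remains folded, for example by comparing its phosphatase activity with wild type on a substrate that doesn't involve eIF4E. If that mutant stays active and also reads 20, then roughly 89% of the recovered binding depends on the motif.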